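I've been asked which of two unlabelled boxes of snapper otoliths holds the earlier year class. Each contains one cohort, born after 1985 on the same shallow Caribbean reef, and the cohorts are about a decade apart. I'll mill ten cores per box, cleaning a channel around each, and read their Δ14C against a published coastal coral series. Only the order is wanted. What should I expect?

Contamination by adult growth is the obvious worry, but the cleaned channels deal with that.

More interesting is that my scale comes from another organism and may carry its peculiarities. Vessel-tracing software trained on eyes and chick membranes similarly overcounts branches in skin, possibly because wide vessels look unfamiliar. A coral can lie above local fish, even near a river, making births too late and ages too low. For actual ages, I'd measure that offset against known-age otoliths.

But both boxes would move in the same direction, and any steadily falling line preserves their order. I'll use the coral as it stands, expecting the earlier cohort to read roughly 20 to 25‰ higher.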